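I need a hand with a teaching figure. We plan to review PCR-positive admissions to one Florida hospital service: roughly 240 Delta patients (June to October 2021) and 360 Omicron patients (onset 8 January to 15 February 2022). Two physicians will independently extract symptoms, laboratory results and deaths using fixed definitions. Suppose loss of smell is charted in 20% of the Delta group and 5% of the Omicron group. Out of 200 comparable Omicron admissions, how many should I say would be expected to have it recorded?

Your number passes through a few stages: a patient is infected, is admitted and assigned to a wave, mentions loss of smell, has it written down, and is counted by your reviewers. Two of those stages deserve a look.

Assigning variants by date could put some lingering Delta infections in the Omicron group. However, Omicron had overwhelmingly displaced Delta in Florida by 8 January, and using onset dates keeps out patients who fell ill in December and were admitted later. If roughly 2% of the group still had Delta, that would be about seven patients, contributing one or two of your 18 recorded cases. Removing them would move the rate from 5% to about 4.7%, which is less than one patient in 200. Even 5% contamination would only bring it to about 4.2%. Comparable admissions from that period would also contain the same small admixture, so no correction is needed.

Some loss of smell will be left behind between the patient and the chart, because people are too ill to report it or nobody asks. Two independent reviewers can catch extraction errors but cannot recover what was never written. This could matter considerably if you were claiming the true frequency of the symptom, but you are asking how often it is recorded, so those omissions are already included in the 5%. The figure carries over as long as the new admissions have a similar case mix and charting practice.

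You should say about 10 of 200, compared with about 40 of 200 at the Delta rate. Chance alone would commonly give anywhere from roughly 4 to 16 in a particular group of 200. A suitable caption would be: "Among 200 comparable admissions during the Omicron period, about 10 would be expected to have loss of smell recorded in their charts."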